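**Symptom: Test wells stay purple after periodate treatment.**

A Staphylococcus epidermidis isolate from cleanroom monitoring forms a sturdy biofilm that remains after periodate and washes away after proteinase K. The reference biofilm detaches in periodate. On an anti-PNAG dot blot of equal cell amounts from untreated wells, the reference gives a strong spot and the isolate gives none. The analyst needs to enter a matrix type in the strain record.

The blank spot, beside a working blot control, shows that this isolate makes no detectable PNAG under the assay conditions. Periodate resistance is deceptive when PNAG is present and keeps holding the film together, sometimes jointly with protein. That cause is absent here.

**Action:** Enter "protein-dependent, PNAG-independent" for this medium. No repeat is needed.

For isolates that do give a spot, test dependence directly with dispersin B, which cuts PNAG. Run periodate in parallel to check whether it misses any, since this happens in some laboratories and not in others.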